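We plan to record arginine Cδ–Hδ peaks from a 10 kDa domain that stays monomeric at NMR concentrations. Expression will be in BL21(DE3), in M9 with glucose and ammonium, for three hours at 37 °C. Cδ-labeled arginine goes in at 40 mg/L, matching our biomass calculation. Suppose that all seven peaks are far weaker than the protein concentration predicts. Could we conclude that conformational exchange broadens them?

Aggregation is the usual rival explanation, but your domain stays monomeric.

Your prediction does, though, treat label supplied as label incorporated. Wherever cells can also make the compound, a supply that looks sufficient on paper may be diluted by their own production, and every labeled site loses signal together. Your bacteria can make arginine from unlabeled ingredients, so seven weak peaks could reflect low enrichment, and you might report motion that isn't there.

Even with feedback inhibition, the dose response can be S-shaped, with little incorporation up to about 40 mg/L and over 85% at 80–120 mg/L. Side pathways may be responsible, though that is unproven. Experience elsewhere is mixed, so measure your own enrichment.

Record a matching HSQC of concentrated unlabeled protein. Let s be the mean labeled-to-reference height ratio for the natural-abundance methyl peaks, and R that ratio for each clearly detected arginine peak. The labeled fraction is roughly 0.011 × R/s, averaged across residues. If it is low, remake the sample with 80–120 mg/L of free arginine and confirm the enrichment before interpreting weak peaks.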